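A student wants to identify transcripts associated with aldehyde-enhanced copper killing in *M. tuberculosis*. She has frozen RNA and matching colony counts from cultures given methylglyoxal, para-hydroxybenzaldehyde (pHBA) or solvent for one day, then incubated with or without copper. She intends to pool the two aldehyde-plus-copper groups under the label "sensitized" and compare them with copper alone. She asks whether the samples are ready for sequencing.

First derive the label from the counts. Suppose untreated cultures yield U colonies, aldehyde leaves a fraction a, and copper leaves a fraction c. Independent action predicts Uac colonies. The combination actually yields Uack, where k is the interaction, so

I = log10(k) = log10(combination/aldehyde only) − log10(copper only/untreated).

Cells exposed to aldehyde yesterday need not be in the same state as cells exposed today, so k belongs to one compound on one schedule. pHBA gives negative I, meaning sensitization, after a 24-hour lead, yet appears protective when added with copper. Methylglyoxal sensitizes when added with copper, whereas pretreatment should leave extra survivors. Her pool may therefore mix opposite responses, and its shared transcripts could not be attributed to sensitization.

Before sequencing, she should run both schedules at several copper doses with time-matched controls, plate after ten days, and calculate I separately. Only conditions with reproducibly negative I earn the label. That will probably require new RNA from simultaneous methylglyoxal treatment. Evidence for protection is thin, so she should also check her counts before relabeling the old samples "protected."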